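**Class handout: Scoring sparse biofilms**

Perched on a sealed epithelial sheet, a stray cell can take up a reporter that the sheet itself never admits. Flow cytometry and flattened images score it as successful delivery to the epithelium. Only by locating each positive in side view can you tell members from visitors.

With the membrane tension probe Flipper-TR, even a retracting cell edge looks tense. The likely reason is that the image of the underside includes nearby membrane curling away from the glass, which gives a higher reading. In each example, poor separation lets a neighbour contribute to the result.

**Exercise**

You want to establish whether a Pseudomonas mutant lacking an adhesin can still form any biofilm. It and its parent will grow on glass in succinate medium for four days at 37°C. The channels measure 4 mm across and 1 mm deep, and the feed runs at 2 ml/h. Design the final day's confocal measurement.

**Solution**

The visitors here are loose cells and aggregates, which this weak flow can leave lying on the glass. Stained in place, they resemble microcolonies, so a mutant unable to colonise could be reported as merely reduced. Better optical sectioning won't settle it, since touching glass doesn't prove attachment. The test must use force.

First raise the flow in stages through spare parent channels. Pick a rate and duration at which drifting stops and biomass plateaus with structures intact. Flush every channel that way with medium at 37°C, comparing the same fields by transmitted light before and after. Return to 2 ml/h and stain with SYTO 9 and propidium iodide. Describe clumps that wash away as loosely associated cells, and claim residual biofilm only for viable clumps that stay.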